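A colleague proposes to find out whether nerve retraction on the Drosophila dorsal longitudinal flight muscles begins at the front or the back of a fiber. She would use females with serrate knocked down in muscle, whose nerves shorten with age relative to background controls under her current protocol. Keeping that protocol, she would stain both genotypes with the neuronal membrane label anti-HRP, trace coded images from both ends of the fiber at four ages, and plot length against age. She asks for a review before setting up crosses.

Nerve length misleads when it is asked to stand for synaptic health. In females of several flight-impaired Drosophila mutants, flight muscle nerves stay as long or grow longer with age while a shrinking fraction of their terminal swellings carries synaptic markers. Someone screening an unfamiliar line for short nerves would miss that decline, which is why a new line calls for marker staining alongside tracing.

This proposal concerns a line whose nerves already shorten under the very protocol she will use, and her question is where that shortening starts. Retraction is a loss of nerve length, so the membrane stain shows exactly what she needs. Whatever proteins the remaining terminals contain, the place and time at which branches disappear would be the same.

She should trace a field of the same size at each end of the fiber, keep imaging settings constant, and treat each fly as one replicate. For each end, she can subtract the control's change in length from the knockdown's and see which difference appears first. The plan is approved with anti-HRP tracing alone.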